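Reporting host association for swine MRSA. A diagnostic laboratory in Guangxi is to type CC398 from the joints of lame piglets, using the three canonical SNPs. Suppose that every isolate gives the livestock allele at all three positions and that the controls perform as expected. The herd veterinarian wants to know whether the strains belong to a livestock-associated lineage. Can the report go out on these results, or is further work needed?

When further work is needed. The assay can mislead in China when it returns a human call. Its SNPs mark the classic livestock branch, so a regional clade found mostly in animals receives the same label as hospital MRSA. Before such an isolate is given a source, it needs placing in a tree with regional animal and human genomes, supported by its immune evasion genes and tet(L).

What applies here. These isolates carry the livestock alleles. That positively identifies the classic livestock lineage, which occurs in Chinese pigs as well as in Europe and North America. The regional clade lies outside that branch and gives the other call. Neither its local frequency nor the reason for its association with animals has any bearing on this result.

Action. Complete the normal checks and report.

1. Match each tube to its submission form, and confirm that the species and CC398 identifications are on record.
2. Confirm that the livestock control, the control from outside that lineage and the blank all passed on the same run as the samples.
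3. Inspect the signal at each of the three positions. Repeat from a purified colony only if a signal is weak or mixed.
4. Enter each isolate as "CC398, classic livestock-associated lineage, identified by three canonical SNPs".
5. Attach the routine susceptibility results, which the veterinarian will need when choosing treatment.
6. Store the isolates under the laboratory's usual retention policy.

Later submissions. Apply the same procedure to any further isolates with the livestock pattern. Send an isolate for gene screening and tree placement if it types as human and its host association is wanted.

Decision. The present batch needs no sequencing or additional gene tests to answer the veterinarian's question. Release the report, stating that the piglets' isolates belong to the classic livestock lineage.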